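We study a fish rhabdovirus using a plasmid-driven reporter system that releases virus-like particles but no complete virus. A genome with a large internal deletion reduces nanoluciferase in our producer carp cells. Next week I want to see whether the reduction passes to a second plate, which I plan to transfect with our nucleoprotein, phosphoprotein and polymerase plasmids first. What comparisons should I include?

Pre-transfecting recipients is customary, but surplus replication proteins may relieve competition and hide the reduction. Make untransfected recipients your main test, provided their control signal clearly beats background from producers without polymerase and decreases with dilution.

Masking evidence comes only from Tacaribe virus, so put the same supernatants on supplemented recipients too. For each recipient type, divide signal with the deleted genome by signal without it. Inhibition that fades with supplementation indicates masking. If your system requires helpers, titrate them down and repeat the dilution check before trusting a negative.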